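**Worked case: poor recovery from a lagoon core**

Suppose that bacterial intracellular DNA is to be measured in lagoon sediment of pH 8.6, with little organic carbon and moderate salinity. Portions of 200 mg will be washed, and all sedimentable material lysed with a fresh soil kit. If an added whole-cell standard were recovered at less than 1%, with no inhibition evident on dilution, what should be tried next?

Begin by asking what accompanies the cells into lysis. A solid phase is not necessarily inert. It may retain nucleic acid or absorb impacts that would otherwise rupture cells, although neither explanation is established. A more complete sample can thus give a smaller yield.

Here the solid phase is the washed sediment. Its modest mass offers no assurance, and changing kits while retaining it could leave the native population just as badly underestimated.

The next trial should separate cells before lysis. Wash spiked replicates three times in 0.12 M sodium phosphate, pH 8, removing solids at 500×g for 10 minutes each time. Collect cells from the pooled washes at 10,000×g for 30 minutes. Extract this pellet alone, the solids alone, and the two reunited, keeping buffers constant and including both gram-positive and gram-negative spikes.

The comparison is essential because findings differ among laboratories, and solids can improve yields from soil or sludge. If they are responsible here, the reunited sample should yield less than the pellet. In that event, exclude them from its bead tube.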